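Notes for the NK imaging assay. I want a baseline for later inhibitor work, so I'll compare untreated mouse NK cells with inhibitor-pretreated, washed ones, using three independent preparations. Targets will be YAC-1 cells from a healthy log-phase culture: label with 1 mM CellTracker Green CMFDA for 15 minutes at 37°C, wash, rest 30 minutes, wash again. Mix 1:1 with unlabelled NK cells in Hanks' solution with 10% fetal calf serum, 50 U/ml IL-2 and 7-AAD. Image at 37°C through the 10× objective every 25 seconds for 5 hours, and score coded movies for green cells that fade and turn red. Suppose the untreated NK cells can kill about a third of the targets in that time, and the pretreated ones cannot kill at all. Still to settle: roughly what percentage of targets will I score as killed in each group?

The simple expectation of about 33% and nearly zero requires labelled targets to survive five hours on their own. The difficulty is the 1 mM CMFDA. Usual loading is about 0.5–25 µM, so this is at least forty times the upper end. CMFDA reacts with glutathione and protein thiols, and such a dose is likely to deplete antioxidant defences and damage proteins. If prepared from a typical 10 mM stock, it also brings 10% DMSO. Washing and resting remove free dye but cannot undo covalent modification.

Imaging compounds the injury. Each field receives about 720 exposures, exciting a heavy fluorescein load in cells poorly equipped to handle the resulting oxidants. A target dying this way loses green signal and admits 7-AAD, just like one killed by an NK cell. Coding the movies cannot separate the two.

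A few percent of background death would be tolerable, but at this dose much more is likely. For illustration, 50% independent background death would give about 67% with untreated NK cells and 50% with pretreated cells, making complete inhibition look weak. Near-total background death would erase the difference.

As written, both groups will probably score well above their true killing, possibly with most targets dying, and the exact percentages cannot be known without a test. Check whether 1 µM was intended, titrate around 0.5–5 µM, and image labelled targets alone under the same schedule. Once their death is around 5% or less, expect roughly 35% with untreated NK cells and only background with pretreated cells.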